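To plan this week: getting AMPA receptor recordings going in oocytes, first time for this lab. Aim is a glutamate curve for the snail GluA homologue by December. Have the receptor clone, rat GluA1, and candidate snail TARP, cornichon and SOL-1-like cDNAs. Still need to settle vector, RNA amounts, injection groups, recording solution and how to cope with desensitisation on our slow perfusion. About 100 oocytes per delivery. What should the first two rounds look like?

I'll establish the assay with rat GluA1 while screening the snail receptor, using capped RNA from pGEMHE.

1. Round one gets 20 oocytes each: uninjected, rat, snail, snail plus TARP, and snail plus all three auxiliaries. I'll inject 10 ng receptor and 2 ng per auxiliary in 50 nL.
2. On days 3 to 5, I'll test 1 mM glutamate at -70 mV in ND96, with barium replacing calcium. For desensitisation, I'll preapply 100 µM cyclothiazide, which may not work on snail, keeping kainate and concanavalin A as alternatives.
3. Round two drops each auxiliary in turn and pilots 1 µM to 3 mM glutamate. If only rat responded, I'll instead double the snail RNA and try the equivalent of GluA1 L497Y.

Blocking desensitisation shifts the EC50, so I'll report those conditions.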